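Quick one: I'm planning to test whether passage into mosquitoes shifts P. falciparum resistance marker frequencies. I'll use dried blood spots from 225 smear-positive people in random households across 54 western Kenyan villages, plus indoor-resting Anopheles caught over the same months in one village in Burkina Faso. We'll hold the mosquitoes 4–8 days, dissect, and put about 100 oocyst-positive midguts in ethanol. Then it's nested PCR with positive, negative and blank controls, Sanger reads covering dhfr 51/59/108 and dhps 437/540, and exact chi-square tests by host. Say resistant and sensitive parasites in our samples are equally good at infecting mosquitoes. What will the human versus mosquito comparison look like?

Equal infectivity predicts similar frequencies only if both hosts sample the same parasite population. Nearby villages might be close enough, but yours are thousands of kilometres apart, with different resistance histories. In western Kenya, dhps 540E and the dhfr triple mutant are very common. In Burkina Faso, 540E is rare and the triple mutant has generally been less frequent. Host and country are completely confounded, so no adjustment can separate them. You'd need mosquitoes from the Kenyan households, or blood from the Burkinabè village.

As planned, expect a large, highly significant deficit of 540E in mosquitoes, probably with smaller differences at other codons, produced by geography even without any selection during transmission.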